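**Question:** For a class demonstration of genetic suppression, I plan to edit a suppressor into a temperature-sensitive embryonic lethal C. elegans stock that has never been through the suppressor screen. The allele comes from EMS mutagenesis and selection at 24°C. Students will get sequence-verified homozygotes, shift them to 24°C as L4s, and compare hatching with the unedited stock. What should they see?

**Best answer:** Most people would worry about a failed edit, but your sequencing covers that. I'd look instead at the use of conditions established on one subject to judge a possibly weaker one. When a readout needs some minimum of activity, everything under that minimum looks alike. A biotin pulse that lets a tagging enzyme label proteins in cell lines, for example, can show nothing in primary T cells, although a larger, longer dose works.

Your minimum is the function needed to hatch, and only the original isolate is known to reach it at 24°C. Students might find dead eggs on both plates and decide that suppression hadn't occurred.

A real suppressor moved into a clean background can barely rescue at its screening temperature, probably because other variants assisted the isolate. Half a degree of cooling can expose the effect. Before class, try both stocks, and the isolate if available, at 24, 23.5 and 23°C with a thermometer beside the plates. Have students use both 24°C and a temperature at which the unedited stock just begins to hatch.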